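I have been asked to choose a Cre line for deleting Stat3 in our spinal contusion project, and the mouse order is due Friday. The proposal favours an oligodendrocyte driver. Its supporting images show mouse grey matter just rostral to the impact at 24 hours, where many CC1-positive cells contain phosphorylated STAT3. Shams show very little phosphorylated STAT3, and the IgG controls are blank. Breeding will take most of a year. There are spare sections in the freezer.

The driver choice depends on what those cells are. Neurons in grey matter near a contusion can acquire CC1 labelling by this time, even while CC1 behaves in shams and injured white matter. Blank IgG controls cannot exclude that, so we might delete Stat3 in the wrong cells. The evidence is thin, so I will check our spares by co-staining CC1, phosphorylated STAT3, NeuN and SOX10. I will recommend the oligodendrocyte driver only if the increase, scored per mouse, persists in cells with both CC1 and nuclear SOX10. Until then, the order waits.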